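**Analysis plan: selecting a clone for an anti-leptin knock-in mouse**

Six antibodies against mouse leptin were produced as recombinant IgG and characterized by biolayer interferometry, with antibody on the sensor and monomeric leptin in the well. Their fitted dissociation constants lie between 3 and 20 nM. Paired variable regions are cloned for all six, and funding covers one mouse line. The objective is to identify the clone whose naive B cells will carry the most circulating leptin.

All six constants describe secreted IgG, whereas the mouse will use membrane immunoglobulin. Interferometry shares this gap with surface plasmon resonance. Closely spaced clones can change order on cells, even with monomeric antigen and equal receptor numbers. Support for such reversals is narrow and their cause is unknown, so we will measure all six.

1. We will express each clone, and a nonbinding control, as surface IgM in B cells. Analysis will use one narrow gate of receptor expression, defined with a Fab stain.
2. We will titrate singly biotinylated mouse leptin from plasma levels to saturation, then repeat with unlabeled leptin and a noncompeting detection antibody. Washes will be brief and identically timed.
3. Occupancy will be calculated as (signal − background)/(saturated signal − background).
4. We will chase labeled leptin with excess unlabeled leptin and fit signal = background + amplitude × exp(−koff × t), reporting half-life as 0.693/koff.

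The primary endpoint is occupancy at plasma concentration, with half-life as supporting evidence. If this order conflicts with interferometry, the cellular result will determine the knock-in.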